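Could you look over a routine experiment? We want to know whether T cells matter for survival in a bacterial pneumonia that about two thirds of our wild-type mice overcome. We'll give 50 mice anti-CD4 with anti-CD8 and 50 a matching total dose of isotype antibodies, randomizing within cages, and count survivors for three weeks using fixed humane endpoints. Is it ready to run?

The antibody load itself is what usually draws comment, and your dose-matched control covers that.

I'd look instead at your use of one joint knockout to speak for two components. That works if their effects add up. When one counteracts the other, losing both can look much like losing nothing. In a fly enhancer, for instance, destroying sites that keep a repressor at bay silences a gene, but destroying the repressor's sites too restores expression. Someone shown only that double mutant would think neither mattered.

Your treated mice could give the same false reassurance, with normal survival concealing that either subset's loss alone is costly. This can happen during viral infection of mice without type I interferon signaling, by an unknown mechanism. Elsewhere the evidence is mixed, and double depletion is sometimes the worst treatment, so in your pneumonia it's a possibility to check.

Since doubly depleted animals can outlast singly depleted ones, I'd change the allocation before starting. Divide the same 100 mice into isotype, anti-CD4, anti-CD8 and combined groups of 25. Use log-rank tests against control at 0.05/3, which gives about 80% power for a drop to 20% survival, and make corrected comparisons of combined against single depletions. Add daily weights and lung bacterial counts at three weeks, keeping depletion going until then. If only those change, pursue a role in resolving the disease.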